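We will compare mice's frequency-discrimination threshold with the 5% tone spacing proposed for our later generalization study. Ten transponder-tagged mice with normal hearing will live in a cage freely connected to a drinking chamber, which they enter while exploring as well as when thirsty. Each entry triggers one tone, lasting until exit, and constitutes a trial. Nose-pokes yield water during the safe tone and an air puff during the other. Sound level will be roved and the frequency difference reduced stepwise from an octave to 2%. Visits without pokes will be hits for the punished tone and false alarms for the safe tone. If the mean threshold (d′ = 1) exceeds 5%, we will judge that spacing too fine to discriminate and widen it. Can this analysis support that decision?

Roving the level removes loudness as a reliable cue, and starting at an octave will show whether the mice learn the task. The harder issue is whether a visit without a poke tells you what the mouse heard. A poke suggests that it wanted water and judged the tone safe, but leaving could mean either that it heard danger or that it never came to drink.

Exploratory visits therefore add to both hits and false alarms. It is tempting to expect d′ to absorb this as response bias, but mixing in trials on which behaviour ignores the tone also lowers measured sensitivity. Suppose thirsty mice at 5% give 77% hits and 23% false alarms, a d′ of about 1.5. If half of all visits would end without a poke regardless of tone, those rates become 88.5% and 61.5%, and d′ falls to about 0.9. A clearly discriminable spacing now fails your criterion. Your exploratory fraction is unknown, and more trials would not remove the distortion. Nor would passing at an octave exclude it, since near-perfect avoidance can keep d′ high despite many false alarms.

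Could you discard the short visits? A quick exit may itself be a response to the punished tone, so that would select trials by outcome. Also, skipping a drink costs little when the mouse can re-enter, so it may leave whenever it is unsure, cutting its listening time on the hardest trials.

A threshold below 5% would thus support your spacing, but one above it would not show that the spacing is too fine, so do not widen it on this analysis. Instead, have the mouse start a fixed-duration tone with a deliberate poke, score its subsequent choice to drink, and base the decision on the threshold from those trials.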